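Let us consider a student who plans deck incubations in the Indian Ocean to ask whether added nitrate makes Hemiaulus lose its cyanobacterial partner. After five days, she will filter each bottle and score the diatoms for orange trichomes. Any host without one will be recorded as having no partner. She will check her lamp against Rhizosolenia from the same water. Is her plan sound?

Most of us would reach for those filters too, but no orange does not necessarily mean no partner. In North Pacific Hemiaulus blooms, informal observations show that red-fluorescing symbionts can fill nearly every host and remain invisible on filters. For her bottles that is an untested risk, and Rhizosolenia cannot test it.

Wherever hosts look empty, in treatments or controls, she should gently crush live cells on glass and spread the contents. Using transmitted light and red-passing fluorescence, she should count trichomes with heterocysts, whatever their colour. If that uncovers missed partners, she should compare all bottles using crushed cells.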